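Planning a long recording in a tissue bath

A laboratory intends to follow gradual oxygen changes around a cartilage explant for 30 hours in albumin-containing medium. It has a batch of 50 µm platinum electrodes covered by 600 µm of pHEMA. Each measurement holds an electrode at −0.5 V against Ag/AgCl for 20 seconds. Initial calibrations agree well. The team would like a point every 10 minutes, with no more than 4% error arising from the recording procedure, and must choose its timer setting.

The setting depends chiefly on how many pulses each electrode will accumulate. It is tempting to wait only until the consumed oxygen has been replaced. However, frequent pulsing under thick pHEMA can increase the current magnitude and imitate rising oxygen. Expect a daily gain of around two-thirds at 2-minute spacing, but only a few percent at hourly spacing. The mechanism is uncertain.

1. Take 60 minutes as the default. This coating needs nearly 40 minutes to complete 90% of a step response, so brief events require a faster membrane.

2. If more points are needed, calculate the minimum interval as kT/E. Here k is about 0.1% per pulse, the duration T is 1,800 minutes, and the tolerance E is 4%. The result is 45 minutes. The proposed 10-minute schedule would use 180 pulses and add roughly 18%.

3. Check k, because the estimate rests on limited evidence and may change with coating, potential or pulse length. Run at least three sensors every 45 minutes and another three hourly for all 30 hours. Use protein-free buffer at constant oxygen and temperature.

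4. Average the last 5 seconds of each pulse and regress the magnitude against time in minutes. Calculate k = 100 × slope × interval / initial magnitude. Agreement between the groups supports planning by pulse count.

5. Recalculate the interval, and lengthen it if either drift or spread is too large. Sensors pulsed often drift apart, so a single correction will serve them poorly.

6. Assess fouling separately with sparse pulses in the medium and in a buffer control. Albumin can remove about a fifth of the signal in a day. A flat trace in medium may therefore hide two opposing errors.

7. Take air-saturated readings before and after the explant run. An increase points to pulsing, whereas a decrease points to fouling.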